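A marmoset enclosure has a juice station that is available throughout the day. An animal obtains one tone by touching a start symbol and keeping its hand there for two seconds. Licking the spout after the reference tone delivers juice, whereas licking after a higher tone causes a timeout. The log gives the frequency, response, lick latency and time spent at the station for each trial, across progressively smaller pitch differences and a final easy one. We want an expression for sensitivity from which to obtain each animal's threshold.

Start by deciding which records represent attempts to obtain juice. Let a fraction u be casual visits on which the animal would not lick to either tone. If engaged animals withhold with probability h to the higher tone and f to the reference, the observed rates are

H = u + (1 − u)h and F = u + (1 − u)f.

Where entry alone triggers a tone, darting visits can make u substantial. Both rates then move towards one and sensitivity is compressed, which justifies excluding a distinct peak of brief visits and reporting both analyses. Here a tone requires a two-second hold, so passing visits create no trials. Their contribution to u vanishes, leaving H = h and F = f. We keep every trial, however soon the marmoset leaves.

Now suppose that each tone produces a normally distributed internal impression with unit variance, centred on zero for the reference and on d′ for the higher tone. The animal withholds whenever the impression exceeds a boundary k. Writing Φ for the normal cumulative distribution gives

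F = Φ(−k) and H = Φ(d′ − k).

Apply its inverse, z, and subtract to eliminate k:

d′ = z(H) − z(F).

The boundary's distance from the midpoint, k − d′/2, is the criterion, −[z(H) + z(F)]/2. Track it to separate growing caution from declining sensitivity.

To apply these expressions, count trials for each animal and pitch difference, using the same days for both tones. Estimate each rate as (trials without licking + 0.5)/(trials + 1), which keeps z finite. Calculate d′ at each difference and interpolate to d′ = 1 for the threshold.

The model ignores timing, so check whether slower licks to higher tones suggest further discrimination. It also assumes that the animal kept following the rule, so confirm recovery on the final easy difference.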